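A biophysicist would naturally assume that a small dye at a protein's far end is a bystander. But when two proteins can join in either of two orientations, the dye can disfavour one. Both remain visible until a mild mutation is added. Then one vanishes, and the mutation gets credit for a joint effort.

Pharmacologists can be similarly misled. The A2A adenosine receptor, fitted with a large tag on its internal tail, grips an inhibitor as tightly as ever. Its sensitivity to activating drugs nevertheless drops steeply, probably because a signalling partner has trouble reaching it.

In both fields, an addition interferes with molecular contacts while leaving enough intact to look innocent.

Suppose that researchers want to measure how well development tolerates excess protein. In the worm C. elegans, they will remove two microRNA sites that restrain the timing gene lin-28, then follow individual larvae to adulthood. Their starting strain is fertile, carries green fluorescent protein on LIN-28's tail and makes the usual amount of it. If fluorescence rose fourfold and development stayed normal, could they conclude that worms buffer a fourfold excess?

That inference treats a decorated molecule as equal to a bare one. Like the docking mutation, the edit would have been tested only alongside a label, and like inhibitor binding, abundance does not measure performance. The tag in fact makes LIN-28 somewhat less active. The same deletion retards untagged worms, so the experiment would overstate their tolerance. It would establish only that they tolerate that much of the fusion.

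A tag that changes neither looks nor protein levels can still keep an overproduced protein below the threshold for trouble. To measure buffering, the researchers should create the same deletion in tagged and untagged strains, retaining both parents, and check that messenger RNA rises comparably. An extreme mutant is no shortcut for validating the tag, since at nearly twentyfold excess both versions do equal harm. The tagged worms should supply the size of the increase, and the untagged worms the verdict on development.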